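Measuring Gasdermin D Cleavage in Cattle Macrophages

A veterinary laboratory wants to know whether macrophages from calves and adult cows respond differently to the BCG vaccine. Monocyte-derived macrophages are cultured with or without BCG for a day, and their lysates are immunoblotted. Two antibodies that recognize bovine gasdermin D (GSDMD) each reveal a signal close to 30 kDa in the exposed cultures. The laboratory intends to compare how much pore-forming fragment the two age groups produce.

No lane on this blot shows where the authentic bovine fragment runs. That omission matters because, in human THP-1 cells, mycobacteria can generate two GSDMD bands within 30–32 kDa, only the upper of which matches the pore-forming fragment. Both can react with two antibodies, so agreement supports only their origin from GSDMD. Evidence for this pattern is thin, and cattle cells must be examined afresh.

First, make a reference from the same bovine cell type. The THP-1 recipe of 100 ng/mL LPS for four hours followed by 20 µM nigericin for 30 minutes is a starting point, but verify that it produces cleavage.

Second, separate reference, BCG-exposed and time-matched unexposed lysates together on a 12% Bis-Tris gel, loading 20 µg of each. Extend the run and shorten the exposure until a 1–2 kDa gap would be visible.

Third, and most importantly, assign the fragment by co-migration with the reference. Even a lone band needs this check, since it could be another fragment. A lane containing mixed sample and reference helps settle doubtful alignment. If no reference can be made, describe the signal only as a GSDMD fragment of approximately 30 kDa.

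Fourth, calculate (matching band/actin with BCG) divided by (matching band/actin without BCG) for each animal. Use band/actin instead when control signals are at background. Record any neighboring band separately as unassigned. Including an equally strong neighbor would double the estimate and could create a false age difference.

Broader conclusions require further controls. A claim about virulence needs a comparison that includes a nonpathogenic species such as M. smegmatis. A claim about pyroptosis needs evidence that removing or inhibiting GSDMD lowers LDH release or dye entry at comparable bacterial uptake. Any inhibitor must still prevent LPS plus nigericin killing after a full day in culture.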